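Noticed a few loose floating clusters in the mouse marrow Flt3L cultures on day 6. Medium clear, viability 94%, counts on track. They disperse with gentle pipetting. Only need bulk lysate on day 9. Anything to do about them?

No, those are normal. Developing dendritic cells in Flt3L cultures commonly form loose floating clusters around this stage, and clear medium, 94% viability and on-track counts all point to a healthy culture. There's no need to break them up, and repeated pipetting can nudge DCs toward maturation.

Stick with your usual feeding schedule. If the medium starts to yellow, gently add about a third to half a volume of warm medium with Flt3L at your usual concentration.

On day 9, collect the clusters with the other floating and loosely attached cells, since they contain many of your DCs. A gentle PBS rinse recovers the stragglers while leaving the firmly attached, more macrophage-like cells behind. Spin at 300 g for five minutes, wash in cold PBS to remove serum protein, and lyse, harvesting every well the same way.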